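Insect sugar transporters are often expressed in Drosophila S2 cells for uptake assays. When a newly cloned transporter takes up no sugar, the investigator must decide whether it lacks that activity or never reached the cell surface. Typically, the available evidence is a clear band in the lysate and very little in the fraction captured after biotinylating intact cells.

Weak capture can simply mean that the reagent found no accessible lysines. Check the exact construct's predicted structure for exposed extracellular lysines, and test whether a known surface-localized version labels well above an ER-retained one.

Unless both checks pass, use confocal colocalization with a plasma membrane marker. Per cell, divide the marker intensity in pixels exceeding both channel thresholds by total above-threshold marker intensity. Validate this coarse measure on targeted and retained controls in S2 cells. Confirm by blotting isolated plasma membranes, normalized to Na/K-ATPase, alongside the retained control and an ER marker.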